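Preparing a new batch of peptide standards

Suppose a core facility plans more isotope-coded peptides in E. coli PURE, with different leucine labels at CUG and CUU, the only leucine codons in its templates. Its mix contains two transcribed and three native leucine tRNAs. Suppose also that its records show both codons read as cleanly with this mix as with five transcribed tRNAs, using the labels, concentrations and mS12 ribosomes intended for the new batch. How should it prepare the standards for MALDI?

The facility should use its existing mix.

There is often good reason to avoid such a mixture. When only Leu(UAG) and Leu(UAA), the broad wobble readers, are supplied as unmodified transcripts, E. coli PURE divides the leucine codons less cleanly overall than when all five tRNAs are transcripts. This holds even on hyperaccurate ribosomes. Someone designing a split from scratch should therefore begin with five precharged transcripts, each at 5 µM, and mS12 ribosomes.

Here, though, the records answer the relevant question directly. The mix matches a full transcript set at both codons the templates contain, under the conditions that will be used. Sharing at CUA or UUA cannot alter a peptide whose message lacks them. However native tRNAs produce their extra sharing elsewhere, replacing three working stocks would bring no gain in fidelity to these products.

The batch follows the ordinary routine.

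1. Take the same two transcripts and three native tRNAs specified in the facility's protocol.
2. Charge each separately with its customary leucine isotopologue, and confirm the charged amounts by MALDI.
3. Assemble PURE with the mS12 ribosomes, adding the charged tRNAs at their recorded concentrations.
4. Add the templates and translate at 37 °C for the usual time.
5. Purify the peptides and acquire their spectra.
6. Correct for overlapping isotope envelopes and apply the normal release criteria.

A future order that introduced another leucine codon, a different amino acid, new tRNA ratios or different ribosomes would fall outside those records and need a measurement of its own. This order changes none of them, so the facility keeps its three native tRNAs and makes the batch.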